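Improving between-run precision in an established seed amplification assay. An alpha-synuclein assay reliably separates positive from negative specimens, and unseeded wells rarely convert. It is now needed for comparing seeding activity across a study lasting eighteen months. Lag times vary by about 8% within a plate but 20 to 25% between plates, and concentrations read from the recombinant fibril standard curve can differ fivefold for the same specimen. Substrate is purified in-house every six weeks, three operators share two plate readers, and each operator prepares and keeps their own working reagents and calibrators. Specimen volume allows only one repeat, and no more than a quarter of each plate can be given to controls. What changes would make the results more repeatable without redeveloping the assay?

Start with shared calibrators, because separately kept fibril dilutions are the likeliest source of the fivefold spread. Freezing and thawing water dilutions can shorten lags, especially for weak standards, so specimens read low.

1. Freeze one sonicated batch concentrated in single-use aliquots at −80 °C, dilute it fresh, and share reagent lots. For CSF specimens, dilute in one negative CSF pool. Donors' CSF itself shifts lags, so comparisons between people remain approximate.
2. Pool substrate for the whole study, or bridge lots side by side. Filter it after thawing.
3. Allocate 24 wells to five standards in triplicate, two pooled positive specimens in triplicate, and three negatives. Report activity relative to one pool and use the other for plate acceptance.
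4. Match reader temperatures, shaking, setup timing and threshold rules.
5. Run each participant's time points together, saving repeats for failed plates.

First, run everyone's calibrators beside fresh dilutions on one plate, since freezing effects may vary by preparation. Compare slopes as well as lags. If they agree, compare readers and then substrate lots using one master seed stock.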